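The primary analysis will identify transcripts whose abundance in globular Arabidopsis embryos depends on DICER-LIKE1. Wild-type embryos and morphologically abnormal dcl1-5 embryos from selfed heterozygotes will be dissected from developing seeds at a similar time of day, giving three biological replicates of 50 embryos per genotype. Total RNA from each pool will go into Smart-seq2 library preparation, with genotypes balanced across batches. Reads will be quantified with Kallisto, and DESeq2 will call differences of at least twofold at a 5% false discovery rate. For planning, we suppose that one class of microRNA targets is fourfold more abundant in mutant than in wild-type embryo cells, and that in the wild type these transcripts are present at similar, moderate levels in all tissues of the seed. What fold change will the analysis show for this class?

Your embryos are tiny, so RNA released from the surrounding seed during dissection could travel with them. The seed coat is maternal and retains a working DCL1 copy, so it should contribute roughly wild-type levels of these targets to both genotypes. Because those levels match the wild-type embryo's, carryover leaves your denominator unchanged and only dilutes the mutant signal. If a fraction f of the mutant library comes from seed coat, the ratio is about 4 − 3f. That gives 3.7 at 10% contamination and 3.1 at 30%. Reaching twofold would take two-thirds contamination, which is unlikely with cleanly isolated, rinsed embryos. Seed-coat-enriched transcripts are much more vulnerable, but this class isn't among them.

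At reverse transcription, oligo-dT can also capture the polyadenylated 3′ fragments of cleaved targets, inflating wild-type counts. Those fragments are normally degraded quickly, so I would expect little compression. Amplification biases for a given transcript should largely cancel between genotypes, and DESeq2 normalization should hold provided most genes are unchanged.

You should see close to fourfold higher abundance in dcl1-5, a log2 change near 2, perhaps softened to between threefold and fourfold by carryover. At moderate expression, most of this class should clear your twofold threshold.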